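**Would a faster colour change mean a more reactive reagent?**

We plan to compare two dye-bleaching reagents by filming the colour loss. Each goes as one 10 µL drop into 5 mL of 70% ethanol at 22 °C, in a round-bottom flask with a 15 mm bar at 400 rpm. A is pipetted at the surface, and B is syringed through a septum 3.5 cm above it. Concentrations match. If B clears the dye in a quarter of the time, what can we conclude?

**Best answer**

Your reagents reach the liquid in different ways, and your clock includes the time that each takes to spread. Wherever a small addition meets a stirred liquid, its entry can decide how soon the currents pick it up. A gently placed drop probably lingers on top, while a falling one plunges into the circulation.

Here B gets the plunge. In a flask like yours, a surface addition needs roughly fifteen seconds to mix, and a drop from 3.5 cm needs only a few. If both reactions are quick, delivery alone could produce your fourfold difference, and you would credit B with reactivity that it doesn't have.

At 400–800 rpm, that short fall cuts mixing time about five- to eightfold, as much as or more than the three- to fivefold gained by doubling the speed. At 200 rpm the benefit disappears, so no single correction factor will do.

Deliver both reagents through matching needles, clamped at the same distance from the liquid surface. To choose that distance, cross 0, 1.75 and 3.5 cm with 200, 400 and 800 rpm. At each setting, film a drop of equivalent base entering acidified methyl red and thymol blue at least four times, and time the 95% approach to uniform colour. Then compare A and B at a setting where mixing is much quicker than bleaching.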